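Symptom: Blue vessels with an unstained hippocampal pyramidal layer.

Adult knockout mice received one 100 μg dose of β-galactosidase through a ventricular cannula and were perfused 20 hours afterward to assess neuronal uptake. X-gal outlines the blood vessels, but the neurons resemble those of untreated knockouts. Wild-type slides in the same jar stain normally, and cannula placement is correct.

Likely cause: The brains were taken too soon. This pattern is expected on the first day, even when enzyme is widespread in bulk tissue. Hippocampal neurons need around two days to develop visible activity.

Remedy: Keep the dose unchanged and repeat with perfusion at 48 hours. Add animals at 72 to 96 hours if possible, since the onset is not precisely known. Compare the neuronal layers with controls, scoring vessels separately. Do not record the 20-hour result as failed delivery or respond by injecting more, because an adequate dose can look exactly like this.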